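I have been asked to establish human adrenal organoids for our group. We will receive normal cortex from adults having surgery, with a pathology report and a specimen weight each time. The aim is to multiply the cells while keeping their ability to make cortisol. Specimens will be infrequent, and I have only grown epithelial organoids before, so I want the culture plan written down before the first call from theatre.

Almost anyone would begin with Matrigel domes, since the medium looks so familiar. But domes reward stem cells that can each found an organoid. Mine will have little capacity to divide and must find their neighbours, which is probably harder in gel. I would expect adherent growth and the loss of most cells on passaging.

I will therefore omit matrix. My 24-well plates get 1.6% Pluronic F-127 in PBS for two hours at room temperature, followed by two PBS washes. The minced cortex gets 1,000 U/mL collagenase I for 30 minutes at 37°C, a 10% serum quench and a 70 µm strainer. About 30,000 cells then go into each well, directly in organoid medium with WNT3A, R-spondin1, EGF and FGFs 2, 7 and 10, renewed every third day.

I should see floating clusters within a week. If cells flatten onto the plastic, I will suspect my coating. Recovered-to-seeded ratios will guide each donor's splits, and I will harvest by passage three, when useful expansion ends.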